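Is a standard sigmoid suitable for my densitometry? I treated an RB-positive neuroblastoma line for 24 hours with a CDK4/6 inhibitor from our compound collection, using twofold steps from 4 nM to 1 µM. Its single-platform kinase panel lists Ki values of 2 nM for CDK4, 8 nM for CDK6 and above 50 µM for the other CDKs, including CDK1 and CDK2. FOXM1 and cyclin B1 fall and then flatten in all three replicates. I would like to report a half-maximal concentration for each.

Fit the ordinary four-parameter curve to each protein: y = bottom + (top − bottom)/(1 + (concentration/IC50)^h), where h describes the slope. For y, use background-subtracted, unsaturated band intensities, corrected for loading and divided by the vehicle value.

The time to doubt that model is when the upper doses could reach CDK1 or CDK2. Cells can then pile up in G2/M, where both of your proteins are abundant, and the curve may bend upward despite continued arrest. Your panel puts those Ki values more than fiftyfold above your highest concentration, and competition from cellular ATP widens the gap further. There is no reason to expect that effect here, so take your plateau at face value.

Fit the replicates separately, look over the residuals, and average the log IC50 values. Convert back to report a geometric mean with a confidence interval. Give the fitted bottom too, since your IC50 marks the halfway point between the two plateaus. Label the result as cellular potency at 24 hours, which will normally be weaker than the biochemical Ki suggests.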